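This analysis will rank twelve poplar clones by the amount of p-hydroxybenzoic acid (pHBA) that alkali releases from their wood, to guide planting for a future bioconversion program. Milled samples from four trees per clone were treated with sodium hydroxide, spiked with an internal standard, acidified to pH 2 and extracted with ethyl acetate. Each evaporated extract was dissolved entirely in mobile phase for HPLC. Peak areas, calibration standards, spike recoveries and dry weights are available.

The pH 2 extracts will be analyzed as prepared. Co-extracted acids matter when an oil is neutralized and fed to cells, since they bring extra, inhibitory cations. These extracts go only to a chromatograph, so neither a more selective extraction nor a cation measurement is needed.

After checking peak resolution and spike recovery, we will convert peak area ratios to pHBA using the calibration curve and report milligrams per gram of dry wood. Clones will be compared by one-way analysis of variance with Tukey intervals, treating each tree as a replicate.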